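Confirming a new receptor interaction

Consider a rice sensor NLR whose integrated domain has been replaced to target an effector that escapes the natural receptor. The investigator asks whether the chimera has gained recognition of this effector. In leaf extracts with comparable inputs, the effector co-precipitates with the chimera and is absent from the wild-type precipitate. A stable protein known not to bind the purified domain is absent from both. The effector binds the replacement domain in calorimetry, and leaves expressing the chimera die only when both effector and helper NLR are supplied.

Accept the co-IP at face value, and report that the chimera has gained recognition of the new target. Repeat the experiments on independent plants, show inputs beside precipitates, and present the binding and cell death data with their controls.

More caution is needed when the question concerns the receptor's original effector. That protein can remain associated with regions outside the exchanged domain, producing a band without domain binding or an immune response. Assessing its loss calls for a domain-deleted receptor in the first pull-down and a verdict based on activation.

Here, however, the effector under study does not precipitate with the wild-type receptor. The wild type contains every region that the chimera retained, so those regions are evidently insufficient to recover it. The band appears when the new domain is introduced, and no deletion construct is needed to interpret it.

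The remaining assays complete the ordinary argument. Calorimetry establishes direct binding, while cell death that requires both effector and helper shows that the interaction is productive and the chimera is not autoactive.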